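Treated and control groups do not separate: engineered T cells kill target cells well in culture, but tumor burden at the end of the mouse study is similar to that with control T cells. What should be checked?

My first suspect is that the cells didn't persist or reach the tumor in sufficient numbers, since a short coculture tests neither. Start with individual growth curves, because similar endpoints can hide an early response followed by regrowth. Compare both groups with untreated mice too. If both did better, donor alloreactivity may be masking your effect, so lower the dose, read out earlier or knock out the endogenous TCR. With local injection after near-total resection of a flank tumor, control T cells, especially unexpanded ones, can clear the remnant themselves, so compare burden during the first week.

Otherwise, take a few mice about three and ten days after dosing, count receptor-positive T cells in blood, spleen and tumor, and stain the tumor for antigen.

Few cells anywhere means poor persistence. Check viability at injection, shorten prolonged expansion and consider cytokine support. T cells lacking the receptor indicate lost expression, which is expected within a week with mRNA and calls for repeat dosing or stable transduction. Cells in spleen but not tumor suggest poor trafficking, which local delivery can bypass. If they are inside the tumor, look for antigen loss and test killing ex vivo. Antigen loss calls for a uniformly positive line or second target, while poor killing suggests exhaustion or suppression and a rethink of costimulation.

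Before repeating, test the cells at 1:5 effector to target with repeated rechallenge, since high ratios flatter weak products. If everything checks out, treat smaller tumors with a higher dose, alongside a proven construct.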